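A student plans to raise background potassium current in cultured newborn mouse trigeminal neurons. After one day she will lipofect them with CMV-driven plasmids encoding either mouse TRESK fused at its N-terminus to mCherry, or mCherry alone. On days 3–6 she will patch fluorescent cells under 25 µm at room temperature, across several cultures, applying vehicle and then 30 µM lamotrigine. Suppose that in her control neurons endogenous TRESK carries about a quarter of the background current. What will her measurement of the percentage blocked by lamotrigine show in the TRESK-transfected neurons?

Percentage block depends on TRESK's share of the current. Assuming 30 µM lamotrigine inhibits roughly half of TRESK current and little else, controls should lose about 12%. Could mCherry spoil the added channels? It would have to nearly abolish their surface expression or drug sensitivity, which is unlikely for a cytoplasmic tag away from the pore. Modest changes would only alter the size of the increase under strong CMV-driven expression.

If TRESK current rose fourfold, for illustration, its share would reach about 57% and block roughly 30%. Lamotrigine will therefore block a clearly larger percentage of background current in TRESK-transfected neurons than in mCherry controls, although inhibition will remain partial.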